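Why would proteins of different potency perform alike in a test tube? The protein APC stimulates the tagging of β-catenin for destruction. With purified kinases at full activity, however, much of the β-catenin gets tagged without APC, and its variants bunch together. Partly inhibiting one kinase spreads them apart. In general, an outcome that is easily reached leaves little room for differences to show.

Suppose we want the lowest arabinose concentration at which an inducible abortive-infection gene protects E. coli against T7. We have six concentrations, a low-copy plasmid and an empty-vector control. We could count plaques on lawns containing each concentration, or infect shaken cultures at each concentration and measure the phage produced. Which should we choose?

Here the easily reached outcome is a visible plaque. Just as tagging proceeds without APC's help, plaques probably appear without a full yield of progeny. Modest induction could hinder the phage yet leave counts unchanged, so we would set the required concentration too high. Unlike the enzyme case, the remedy is to change what is measured.

Choose the cultures, since plating can understate protection however consistent the counts. Losses accumulate in liquid: a fivefold reduction per cycle would become 125-fold over three cycles. At every concentration, check that induction doesn't slow growth, then infect density-matched defense and control cultures at 0.001 to 0.01 phage per cell. T7 multiplies quickly, so use a pilot time course to choose a harvest time, often within the first hour, that gives hundredfold control amplification without a plateau. Titer cell-free samples on a defense-free host, and look for the lowest concentration that consistently reduces yield across three biological replicates.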